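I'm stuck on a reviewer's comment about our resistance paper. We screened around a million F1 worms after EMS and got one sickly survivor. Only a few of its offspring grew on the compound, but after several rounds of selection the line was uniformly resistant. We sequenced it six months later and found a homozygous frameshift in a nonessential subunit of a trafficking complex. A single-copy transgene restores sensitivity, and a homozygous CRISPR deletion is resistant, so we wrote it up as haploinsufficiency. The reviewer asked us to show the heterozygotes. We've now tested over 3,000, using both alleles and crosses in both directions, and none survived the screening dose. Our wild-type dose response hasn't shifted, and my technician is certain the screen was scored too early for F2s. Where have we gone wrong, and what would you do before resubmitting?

The unsupported step was assuming that the line you sequenced had the founder's genotype. Your rescue and deletion show that losing the gene causes resistance, but your crosses show it is recessive, so withdraw haploinsufficiency.

I suspect the founder was also heterozygous for a second recessive mutation in the same complex or pathway, and the two together gave weak resistance (nonallelic noncomplementation). Once the frameshift was homozygous, the partner became dispensable, and would be purged if homozygous lethal or sterile.

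That needs testing, because a single heterozygote could have survived by luck. Zero in 3,000 still allows survival up to about one in 1,000, and a million F1s would include hundreds of null carriers for a typical gene. The founder could also have been an escaper whose descendants acquired the frameshift.

Before resubmitting, I would do the following:

- Sequence the earliest unbackcrossed stock and the parent. Keep heterozygous calls, even at low fractions or in essential genes. Recheck your existing reads too, though a partner may be gone.
- Genotype early individuals. A common, segregating frameshift supports a carrier founder, whereas its absence suggests a later origin. Retest and sequence resistant animals that aren't frameshift homozygotes.
- Test candidates by RNAi in wild type on the compound, though a negative excludes nothing. Recreate promising alleles, balance any lethals, and compare many double heterozygotes with each single at the screening dose.
- Run dose responses for wild type, heterozygotes and homozygotes, using marked cross progeny and the screen's stage and density, since crowding can reduce exposure.

Without early material, say that the founder's genotype is unknown. Report the heterozygote data and selection history, and reframe the paper around recessive resistance. Your gene identification stands, and you needn't repeat the screen.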